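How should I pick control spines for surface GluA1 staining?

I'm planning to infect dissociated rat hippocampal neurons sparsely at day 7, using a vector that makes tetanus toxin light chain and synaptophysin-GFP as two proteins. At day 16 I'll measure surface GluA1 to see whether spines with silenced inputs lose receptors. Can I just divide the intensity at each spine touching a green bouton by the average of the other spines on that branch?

Best answer: Your denominator counts every bouton without GFP as active. In this preparation, many terminals that lack intact VAMP2, the toxin's target, show no detectable GFP. You can trust clearly green boutons to be silenced, but even a strict cutoff can't guarantee that the others release. The doubtful ones might be a small share of your neighbors, yet any silent ones pull a real effect toward a ratio of one.

I would set it up like this:

1. Split each preparation into sister cultures. On day 7, give one set your vector and the other a virus carrying only synaptophysin-GFP.
2. Stain both on day 16 and image them with identical settings.
3. In both sets, select spines clearly contacted by a green bouton.
4. Compare GluA1 between these groups, repeating over independent preparations.

Your controls are now free of toxin, and any preference of the virus for certain neurons applies to both groups. You lose the pairing within a branch, and network activity may differ between coverslips. People use this design to be safe, without having benchmarked it against neighbors.

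If the branch ratio is essential, check your cultures first:

1. Stain both culture types for intact VAMP2 and for bassoon, which marks terminals.
2. Confirm that most toxin-free terminals stain for VAMP2 and that green terminals in toxin cultures don't.
3. Hide the VAMP2 channel and pick GFP-negative neighbors by your experimental rules.
4. Reveal it and compare the VAMP2-negative fractions between culture types over several preparations.

A close, precise match makes neighbors reasonable controls. An excess in the toxin cultures makes them suspect, without telling you why. You can also qualify individual neighbors by showing that each takes up FM dye when stimulated.

Unless your cultures clearly pass or you verify every neighbor, use the green synapses on the reporter-only coverslips as your baseline.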